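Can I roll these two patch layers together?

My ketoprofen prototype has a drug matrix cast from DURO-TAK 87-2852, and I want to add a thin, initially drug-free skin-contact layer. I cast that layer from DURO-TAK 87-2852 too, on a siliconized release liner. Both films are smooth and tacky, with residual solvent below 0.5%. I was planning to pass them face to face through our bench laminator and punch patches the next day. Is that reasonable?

Yes, ordinary lamination suits these films. The construction to worry about is a soft silicone gel that has been cured separately and then laid on an acrylic matrix. Those materials bond weakly, and the gel can be stranded on the skin at removal, which is why it should be spread uncured on the dry matrix and heated in place.

Both of your layers are the same pressure-sensitive acrylic, and two tacky faces of it normally join well under pressure. The silicone on your liner is just a release coating that is thrown away with the liner.

Bring the exposed faces together gradually from one edge, using steady roller pressure so that you trap no air. Leave the laminate flat overnight and punch it as planned. As routine checks, make sure the liner strips cleanly and that a sample comes off a test surface in one piece. Ketoprofen will diffuse into the blank layer over time, so record the age of the patches when you measure release.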